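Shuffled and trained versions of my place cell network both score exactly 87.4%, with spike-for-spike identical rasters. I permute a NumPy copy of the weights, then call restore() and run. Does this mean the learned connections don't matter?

No. Spike-for-spike identical rasters almost certainly mean that the shuffle never reached the simulation. There are three likely reasons, in this order:

1. The permuted copy isn't written back. Changing a copy leaves the network's own weights untouched, so you need to assign it explicitly.
2. restore() undoes the shuffle. Assuming this is Brian2, it reloads the stored weights, so restore first, then set `S.w[:] = np.random.permutation(S.w[:])` for your Synapses object S, then run.
3. You're shuffling a synapse group that isn't in the network being run, or scoring spikes saved from the earlier run. Check the object names and read the monitor afresh.

To tell these apart, compare the live weights with a saved trained copy immediately before run(). If they match, it's one of the first two. If they differ but the rasters still match, zero those weights. Unchanged spikes then point to the third, or to a pathway that has no effect on the recorded cells.

Once the shuffle takes, freeze plasticity and compare the trained score with 20 or so shuffles on the same inputs, or at least 100 if you want a permutation p-value. If you use a fitted decoder, refit it for each shuffle, since a drop with the old decoder may only mean that the place fields have moved. Shuffling can also lower the score by destabilising a recurrent network. So if learning changed the excitation/inhibition balance, test a never-trained random network scaled to the final balance before crediting the learned connections.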